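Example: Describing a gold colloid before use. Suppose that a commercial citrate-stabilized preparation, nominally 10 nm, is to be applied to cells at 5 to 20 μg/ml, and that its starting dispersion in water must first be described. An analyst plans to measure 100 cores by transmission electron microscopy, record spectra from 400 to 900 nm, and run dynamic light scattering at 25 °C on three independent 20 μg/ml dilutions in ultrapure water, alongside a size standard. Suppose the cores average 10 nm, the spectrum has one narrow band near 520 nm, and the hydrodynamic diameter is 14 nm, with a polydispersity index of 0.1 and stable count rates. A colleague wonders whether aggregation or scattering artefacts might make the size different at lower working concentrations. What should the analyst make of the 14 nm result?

The two diameters measure different things. Microscopy gives a number average of the metal cores, whereas light scattering includes the citrate and associated ion and water layer, and weights larger particles more heavily. A gap of 4 nm is ordinary, especially in ultrapure water. The size standard checks the instrument and needn't resemble gold, since size comes directly from diffusion.

Your colleague's concern would require either concentration-dependent scattering or aggregation on dilution. At 20 μg/ml, gold occupies roughly one millionth of the volume and particles are nearly a micrometre apart, so multiple scattering and interactions are already slight. Dilution to 5 μg/ml lowers citrate, but also lowers ionic strength and collision frequency, making new aggregation unlikely. The weaker signal may give noisier readings without any change in the particles. Appreciable existing aggregation would raise the diameter and polydispersity and tend to broaden the 520 nm band, and you see none of this.

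I would accept 14 nm as the hydrodynamic diameter of a well-dispersed colloid with 10 nm cores, and report it as measured at 20 μg/ml in water at 25 °C. It should represent the starting dispersion across your range without a concentration series. Size in culture medium is a separate measurement.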